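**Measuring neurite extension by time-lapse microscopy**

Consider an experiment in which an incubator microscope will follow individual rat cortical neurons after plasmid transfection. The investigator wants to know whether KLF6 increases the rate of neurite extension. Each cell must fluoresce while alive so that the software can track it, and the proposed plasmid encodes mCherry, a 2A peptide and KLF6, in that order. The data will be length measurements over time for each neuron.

A trackable cell does not necessarily contain fully active KLF6. In short neurite assays on rat cortical neurons, KLF6 placed before T2A-mherry's reporter sequence gives less growth than the untagged protein and may appear to do nothing. The untagged gain is roughly one third, and limited evidence suggests that most of it is lost. The mechanism is unknown. Whether a reporter-first layout shares the loss has not been established, so reversing the order cannot be assumed to help.

The proposed plasmid therefore needs a direct check, even if it works with a related factor. Using postnatal day 7 neurons, image three groups together: the linked construct, untagged KLF6 and an inert gene, matching backbone and total DNA. Mark the latter two with one part separate EGFP plasmid to four parts test plasmid. Afterwards, immunostain for KLF6.

The linked construct is acceptable if it exceeds the control and matches untagged KLF6 with adequate precision. If neither exceeds the control, examine expression and the assay. Until the construct passes, measure extension rates with untagged KLF6 and the separate marker.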